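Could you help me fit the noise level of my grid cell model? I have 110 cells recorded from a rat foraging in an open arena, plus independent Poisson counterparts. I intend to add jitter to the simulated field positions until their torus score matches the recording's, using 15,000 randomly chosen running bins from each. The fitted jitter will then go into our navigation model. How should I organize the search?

Check your target first. Random bins weaken recorded tori and strengthen Poisson ones, so your jitter could simply absorb a sampling effect. Score both datasets twice, using 15,000 random running bins and the 15,000 most active, which favor recordings. Do likewise for a control whose rates are all multiplied by one rectified sum of cosines, averaging one, at your spike spectrum's peak frequencies. It should respond as the recording does. Then search under both rules and report both fits. If they disagree, don't carry either forward as the biological noise level.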